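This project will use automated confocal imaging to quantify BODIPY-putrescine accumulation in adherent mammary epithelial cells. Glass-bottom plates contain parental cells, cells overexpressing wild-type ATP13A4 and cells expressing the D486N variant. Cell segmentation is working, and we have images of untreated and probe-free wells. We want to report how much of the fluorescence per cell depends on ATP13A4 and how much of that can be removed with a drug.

**Choice of inhibitor.** The primary blocker will be methylglyoxal bis(guanylhydrazone), or MGBG, which competes with polyamines for uptake. Benzyl viologen is more familiar, but its effect on native uptake in one line does not predict its effect on overexpressed ATP13A4 in another. Treated wells can stay as bright as vehicle wells, so defining transport by their difference could score an active pump as idle. Using a microscope does nothing to remove this problem.

**Treatment.** Medium will contain heat-inactivated serum to limit polyamine oxidation. We will omit aminoguanidine as a precaution, since it inhibits nitric oxide synthase, which supports endosomal uptake. Each line will receive vehicle or 10 µM MGBG for 30 minutes, followed by 1 µM probe for two hours. Wells will be washed and imaged at fixed, nonsaturating settings.

**Calculation.**

1. We will record viability and exclude dead cells, because overexpressers are unusually sensitive to MGBG.
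2. We will average whole-cell intensity within each well and subtract the matching probe-free background.
3. ATP13A4-dependent signal will be wild-type vehicle minus D486N vehicle, since D486N cannot pump.
4. The fraction blocked will be 1 − (wild-type MGBG − D486N MGBG)/(wild-type vehicle − D486N vehicle).
5. We will calculate both quantities for each independent plating and report their means and spread.

**Interpretation.** MGBG should dim wild-type overexpressers while barely changing the other lines. Partial inhibition is acceptable, and any dose increase must preserve viability. If a drug has no effect despite a large gap between wild type and mutant, the genetic comparison will take precedence.

**Limits.** MGBG is not selective for ATP13A4 and also inhibits S-adenosylmethionine decarboxylase. Support in overexpressers comes from a single cell background, without purified-protein tests. Our first plate will therefore also include benzyl viologen at 1 mM for 90 minutes.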